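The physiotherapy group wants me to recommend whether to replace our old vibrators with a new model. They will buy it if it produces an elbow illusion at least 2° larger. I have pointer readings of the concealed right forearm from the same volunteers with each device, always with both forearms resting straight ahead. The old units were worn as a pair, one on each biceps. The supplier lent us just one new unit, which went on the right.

Before recommending anything, I need to separate the device from the number of arms vibrated. The old pair also stimulated a parallel left arm, which can lower the right arm's illusion by 2–3° even though people point only to the right. An identical device worn alone could therefore pass our purchasing threshold.

I will ask for both models to be tested on the right arm only, in random order, with at least three repeats. Each trial needs a three-second contraction of both arms' flexors at the test angle and 30–50% effort, a baseline, and a judgement 30 seconds into vibration at 70–80 Hz and about 1 mm. I will wait for baselines to recover, then compare the drops in judged elevation within each person.

Simply adding 2–3° to the old scores would be unsafe, because that estimate has a slender basis. To check it here, I can switch the old left unit on and off across trials, with that forearm parallel or swung outward 90° at equal elevation. A gap that mostly closes on rotation would implicate the left arm.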